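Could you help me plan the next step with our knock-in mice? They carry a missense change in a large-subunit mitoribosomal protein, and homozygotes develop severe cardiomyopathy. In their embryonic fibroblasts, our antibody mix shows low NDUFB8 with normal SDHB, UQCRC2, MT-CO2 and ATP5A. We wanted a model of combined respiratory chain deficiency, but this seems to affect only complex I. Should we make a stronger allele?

Keep this allele until you have tested complex IV directly, because you may already have your model. Human fibroblasts with a mitoribosomal defect can retain normal MT-CO2 despite real complex IV deficiency. The evidence is sparse and may not carry over to mice, so check your own cells.

1. Measure complex I and IV activities in mutant cultures and several wild-type littermate lines. Activity below your wild-type reference range means deficiency, whatever MT-CO2 shows.
2. Blot nuclear-encoded COX4, which can fall while MT-CO2 holds steady. Give it its own membrane, since it migrates close to NDUFB8, and normalize to total protein.
3. If either is low, transduce both genotypes with wild-type cDNA or empty vector. Calculate mutant/wild-type ratios within each vector. Deficits due to the allele should improve only with the cDNA.
4. Assay heart tissue too, where the defect may be stronger.

Regard complex IV as spared in the fibroblasts only when its activity and several subunits are normal. An unchanged MT-CO2 band does not show that your allele is weak.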